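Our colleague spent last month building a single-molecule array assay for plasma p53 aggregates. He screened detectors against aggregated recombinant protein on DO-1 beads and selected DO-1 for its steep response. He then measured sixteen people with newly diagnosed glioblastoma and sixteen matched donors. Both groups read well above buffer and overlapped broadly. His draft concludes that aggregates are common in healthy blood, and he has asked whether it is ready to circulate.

The conclusion is premature. A DO-1 sandwich shows only that a particle displays the epitope more than once, as correctly folded p53 dimers and tetramers do. Those are the probable source of the donor signal.

The decisive error was in the screen. It ranked detectors by their response to purified aggregates and never asked whether they ignore the normal p53 in plasma.

He should repeat the selection using his thirty-two plasmas, provided that collection was identical. With DO-1 capture unchanged, he should compare his present detector side by side with biotinylated PAb240, which recognises an epitope uncovered by unfolding. The winner is the one that brings donors close to buffer and sets patients apart. A large loss of raw signal is acceptable, and the recombinant preparation can stay on as a positive control.

If a difference emerges, he should verify it after dividing by total protein and examine outliers for anti-mouse antibodies. PAb240 sees unfolded single chains too, so claiming aggregates also requires pull-down and super-resolution sizing against denatured monomer.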